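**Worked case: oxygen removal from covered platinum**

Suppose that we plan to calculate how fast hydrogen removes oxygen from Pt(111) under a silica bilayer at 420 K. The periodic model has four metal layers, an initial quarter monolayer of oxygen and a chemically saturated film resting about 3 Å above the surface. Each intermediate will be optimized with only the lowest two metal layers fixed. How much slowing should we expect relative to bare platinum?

Notice that the cover has no bonds to its support and is positioned afresh for every intermediate. Under periodic boundaries, moving it in one cell moves it everywhere. A real sheet extending over unreacted surface may lack this freedom, so the calculation can describe a path that the sample never takes.

On ruthenium, allowing silica to slide lowers the OH + H barrier by roughly 0.7 eV, probably by placing a ring opening over the transition state, but it also hinders water escape. On platinum, we should suspect that the planned calculation could make water too easy to form and too hard to release. Neither shift is established for this metal, and neither need control the rate. A single slowing factor would therefore carry an error of unknown size and sign.

The expectation should come from two limits. Keep the fully relaxed series, and build a second from the same starting structure with all film atoms fixed in x and y while z relaxes. Calculate barriers within each, including hydrogen entry and water escape through both silica layers, and repeat the surface steps on bare platinum.

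Convert them using k = (k_BT/h) exp(−ΔG‡/k_BT), with the appropriate site area and pressure factors, and solve each kinetic model separately. Divide the bare rate by each covered rate. Quote one approximate slowing factor if the two agree, and the span between them if they do not.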